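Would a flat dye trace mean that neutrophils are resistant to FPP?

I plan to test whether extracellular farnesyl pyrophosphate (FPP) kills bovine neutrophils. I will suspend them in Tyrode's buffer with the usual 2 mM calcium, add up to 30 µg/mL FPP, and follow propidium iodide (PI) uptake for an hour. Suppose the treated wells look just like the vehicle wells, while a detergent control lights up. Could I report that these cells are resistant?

Best answer: Your top dose is only 30 µg/mL, and it goes into a calcium-containing physiological buffer. In a mast cell line, killing in such a buffer can take roughly three to six times more FPP than in plain saline with calcium added last. That estimate comes from separate titrations, and for neutrophils it is only a risk, but it is worth checking. Simply omitting calcium would be a poor test, since the mast cells need it to die.

1. Wash twice in calcium-free PBS. Plate 100,000 cells per well in 80 µL calcium-free saline with PI. Keep KCl at 0–5 mM, because high potassium delays or blocks death in the mast cells.
2. Set up FPP-only and calcium-only controls. Preincubate further wells with 100 µM triphenylphosphine oxide for 20–30 minutes, which reduces PI uptake in that line.
3. Add 20 µL FPP in saline to give 0, 6, 9, 12, 18, 30 and 60 µg/mL.
4. Wait 10 minutes, then add CaCl₂ to 2 mM.
5. Follow PI for about an hour and inspect the wells for precipitate.

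If killing appears, that alone won't tell you why. High FPP concentrations can produce precipitate in Tyrode's, but saline may also sensitise cells because it lacks magnesium, glucose and pH buffering. The wait itself has no proven benefit.

Since your conclusion depends on the format, run the series on one plate in calcium-first saline, calcium-last saline and Tyrode's. Match final calcium and time the readings from when both reagents are present. Keep the delay if calcium-last wins, use calcium-first saline if both salines win equally, and otherwise stay with Tyrode's.

If FPP kills only in saline, report that sensitivity depends on the assay conditions. If all three stay flat, report no acute killing up to 60 µg/mL in those formats.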